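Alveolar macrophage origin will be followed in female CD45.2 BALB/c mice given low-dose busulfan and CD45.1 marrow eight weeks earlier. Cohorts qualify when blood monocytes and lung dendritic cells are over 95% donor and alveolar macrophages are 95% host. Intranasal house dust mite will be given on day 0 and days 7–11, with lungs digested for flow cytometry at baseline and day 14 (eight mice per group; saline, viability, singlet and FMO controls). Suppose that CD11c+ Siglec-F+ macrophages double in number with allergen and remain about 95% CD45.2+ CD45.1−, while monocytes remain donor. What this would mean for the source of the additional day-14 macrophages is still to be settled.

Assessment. The competing sources predict very different proportions. For every 100 macrophages at baseline, 95 are host and five are donor. Adding another 100 from blood monocytes would bring the population to roughly half donor, whereas proportional expansion of the existing pool would give 190 host and ten donor cells. Eight mice per group should readily distinguish these outcomes, and the supposed result matches the second.

That inference requires the labels to retain their meaning throughout challenge. Host marrow can recover after low-dose busulfan, which would allow recruited cells to pass as residents. Here, however, monocytes are donor both at qualification and at day 14, and a large host wave that appeared and vanished between those points is implausible eight weeks after engraftment. Surviving host precursors elsewhere in the lung cannot be formally excluded, but donor dendritic cells show that replacement reached the tissue, and mature alveolar macrophages are themselves capable of division.

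Allergen also changes what falls within the gate. Eosinophils carry Siglec-F and can acquire some CD11c, but they derive from the grafted marrow, so substantial contamination would raise the donor fraction. Newly recruited macrophages may conversely remain Siglec-F low at day 14 and fall outside it. Such cells could contribute later, yet they cannot account for additional host cells already counted inside the gate.

Differences in recovery deserve brief consideration because the doubling is an absolute count. Inflammation can strongly alter how readily macrophages wash out in lavage, but tissue digestion samples adherent and free cells alike, and saline controls cover handling and age. A twofold artefact is therefore unlikely.

The result would be read, with high confidence, as local expansion of lung-resident host cells, most probably through proliferation of existing alveolar macrophages, with little contribution from circulating monocytes. This conclusion applies to the CD11c+ Siglec-F+ population at day 14, and the design supports it without further work.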